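A volunteer keeps pressing the left button after rewards have moved to the right. Learning studies often count such lower-valued choices as exploration, so a creature of habit looks adventurous. The presses are real, but their label is wrong.

In visual search, people learn to ignore a location where distractions often appear. The most distractible have the most time to save, so they can look like the best learners. Both scores rise with something they were never meant to measure.

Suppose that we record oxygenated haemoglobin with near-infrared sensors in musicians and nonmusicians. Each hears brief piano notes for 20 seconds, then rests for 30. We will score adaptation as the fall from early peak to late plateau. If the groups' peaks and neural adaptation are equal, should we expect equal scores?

This score, too, may have a second input, and groups that differ in it could separate spuriously. In functional MRI, each stimulus leaves an undershoot that subtracts from later responses while largely sparing the first. The optical signal may behave similarly. If so, a shallow undershoot would pass for weak adaptation, much as habit passes for exploration.

Equal adaptation therefore need not give equal scores, because undershoots can accumulate within a block. Measure the dip after the block alongside the peak and plateau. Start with 4–6 seconds after onset for the peak, 12–20 for the plateau and 26–30 for the dip, confirming these on the pooled optical trace. Before crediting any gap to adaptation, compare listeners with similar dips.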